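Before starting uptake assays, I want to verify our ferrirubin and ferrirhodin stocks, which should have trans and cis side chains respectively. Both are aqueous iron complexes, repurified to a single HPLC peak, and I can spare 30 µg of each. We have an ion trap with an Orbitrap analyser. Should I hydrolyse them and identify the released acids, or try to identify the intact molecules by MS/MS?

Most people would first ask about breakdown in storage, but your repurification deals with that.

What catches my attention is the bound metal. When two compounds weigh the same, MS/MS can separate them only if they come apart differently, and a complex need not show the differences that its free ligand does. Infused straight from the tube, your two iron complexes will give similar spectra. You might then decide that both tubes hold one compound, or that hydrolysis is unavoidable, and spend your material on it needlessly.

Choose MS/MS, but take the iron out first. Treat each stock with excess 8-hydroxyquinoline for 30 minutes at 60 °C, wash five times with chloroform, and desalt the water layer on C18. Those conditions come from milligram work, so begin with a portion. In positive electrospray, confirm that the mass has dropped by 52.91 Da, isolate [M+H]⁺ at m/z 958.47, and apply about 35% normalized collision energy.

For reasons nobody has established, the trans ligand ejects an internal hydroxyornithine (130.074 Da) and retains all three acyl groups. Your ferrirubin should thus give an intense 828.399 in a rich spectrum. Your ferrirhodin should give a sparse one, dominated by one to three acyl losses of 112.052 Da. It also gives a little 828.410, from loss of acyl plus water, so record both spectra at a resolving power near 100,000 before confirming the labels.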